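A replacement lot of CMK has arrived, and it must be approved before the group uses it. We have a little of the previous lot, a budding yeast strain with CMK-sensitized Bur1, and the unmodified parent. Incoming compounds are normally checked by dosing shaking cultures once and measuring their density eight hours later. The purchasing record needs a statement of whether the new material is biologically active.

Approve this compound on solid medium. Sensitized Bur1 cells can start escaping a single liquid dose in roughly one division, so the eight-hour check could reject a perfectly good bottle.

1. Make a 10 mM stock of each lot in DMSO. The previous lot serves as the positive control.

2. Add each stock to its own batch of cooled YPD agar at 1:1,000, giving 10 µM. Pour a third batch with 0.1% DMSO. Drug in agar can hold back growth for days. The favored explanation, still unproven, is that the plate supplies enough inhibitor to catch newly made kinase.

3. Bring both strains to the same density and spot threefold serial dilutions side by side on all three plates. Reach separate colonies, since sparse spots keep the amount of drug per cell high and make size differences visible.

4. Incubate at 30°C, taking daily photographs until control colonies are distinct, usually after two or three days.

5. Record colony size and the most dilute spot with growth, relative to the same strain on DMSO. This allows for any defect caused by sensitization itself. Accept the lot if it suppresses the Bur1 strain as the old one does while sparing the parent. Resolve borderline results with a concentration series in agar.

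6. Confirm action on the kinase by adding 20 µM to log-phase cells and blotting samples taken beforehand and at 15 minutes. Probe Rpb1 linker phosphorylation, which reports on Bur1 more specifically than serine 2 does.

7. Continue sampling to 90 minutes and note the usable window on the record. Experience elsewhere is mixed, so the timing needs checking here. Anyone wanting longer liquid treatments should try a fresh dose every 20–30 minutes, handle the parent identically and confirm suppression by blot.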